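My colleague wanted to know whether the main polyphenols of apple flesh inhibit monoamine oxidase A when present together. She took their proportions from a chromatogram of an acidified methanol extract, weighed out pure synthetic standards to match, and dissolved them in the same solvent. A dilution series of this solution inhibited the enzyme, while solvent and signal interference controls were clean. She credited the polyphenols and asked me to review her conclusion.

Crediting polyphenols directly is customary, and it can mislead when the tested liquid comes from fruit. Thaumatin-like protein survives acidified methanol extraction of apple flesh, and that protein fraction also inhibits monoamine oxidase A. Her assay, however, received only synthetic standards. The extract supplied the proportions and never entered the wells, so no apple protein could be present. Her reading is right, and she needs no gel or separation. She should fit the curve as usual and report the IC50 for the defined mixture, together with its composition.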